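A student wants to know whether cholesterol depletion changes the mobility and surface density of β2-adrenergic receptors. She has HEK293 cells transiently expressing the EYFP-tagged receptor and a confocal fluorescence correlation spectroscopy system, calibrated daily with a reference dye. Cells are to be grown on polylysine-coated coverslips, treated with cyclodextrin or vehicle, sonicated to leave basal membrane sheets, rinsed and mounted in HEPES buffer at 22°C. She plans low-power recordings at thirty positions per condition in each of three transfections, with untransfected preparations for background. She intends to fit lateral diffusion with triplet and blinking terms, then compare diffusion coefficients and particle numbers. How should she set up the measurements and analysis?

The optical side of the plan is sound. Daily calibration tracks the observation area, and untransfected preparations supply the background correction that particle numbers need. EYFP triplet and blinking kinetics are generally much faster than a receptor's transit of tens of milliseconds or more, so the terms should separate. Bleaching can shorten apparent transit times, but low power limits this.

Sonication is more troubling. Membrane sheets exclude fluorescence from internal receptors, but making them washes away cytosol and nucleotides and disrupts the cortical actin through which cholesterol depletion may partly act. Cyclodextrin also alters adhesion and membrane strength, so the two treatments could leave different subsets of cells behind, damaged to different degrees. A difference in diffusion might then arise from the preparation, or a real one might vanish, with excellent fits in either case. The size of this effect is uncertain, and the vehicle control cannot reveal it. Would keeping the cells whole give numbers that are easier to interpret? The focus is a micrometre or more deep, so it would include tagged receptor moving inside the cell, which the intended fit could mistake for blinking or count as surface protein. Rinsed sheets have no cytoplasm above them, so lateral diffusion with triplet and blinking terms describes what is actually in the beam. Cyclodextrin is also applied before sonication, while trafficking and actin are still intact. The preparation limits her conclusion to isolated basal membranes, but it suits the measurement.

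She should go ahead with the sheets and the planned fit, sonicating both groups identically. Noting sheet yield in each condition would flag grossly unequal survival, and a brief power series would confirm that bleaching is not shortening transit times. She can then compare diffusion coefficients and background-corrected densities of mobile particles, with transfection as the replicate, recognising that variable expression may hide small density changes.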